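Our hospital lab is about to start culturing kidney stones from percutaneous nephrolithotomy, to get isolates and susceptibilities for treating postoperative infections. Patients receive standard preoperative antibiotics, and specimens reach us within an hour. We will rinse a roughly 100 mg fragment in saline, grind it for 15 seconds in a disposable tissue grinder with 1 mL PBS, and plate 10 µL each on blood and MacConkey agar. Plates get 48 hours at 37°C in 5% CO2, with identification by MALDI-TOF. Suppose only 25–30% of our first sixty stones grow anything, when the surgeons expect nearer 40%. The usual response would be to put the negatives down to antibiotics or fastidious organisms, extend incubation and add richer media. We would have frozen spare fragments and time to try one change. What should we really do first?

The shortfall may be partly chance. Growth from 15 to 18 of sixty stones compares with an expected 24, with a standard deviation of about four, and the surgeons' figure may reflect a different mix of stones. It justifies a modest test without proving a fault.

Preoperative antibiotics could suppress growth, but they are standard for these patients, and bacteria embedded in mineral are relatively sheltered. Rinsing and dilution also reduce drug carryover. Fastidious organisms are possible, but the main targets, including E. coli, Proteus, Klebsiella and enterococci, grow readily under these conditions. An hour in transit should do them little harm.

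A surviving bacterium still has to reach the agar. If it sits on the surface, the rinse may remove it. If it sits inside, it depends on 15 seconds in a grinder designed for soft tissue. Crumbly struvite may break up, but hard calcium oxalate may only chip. The bacterium would then sink with the grit while 10 µL of the overlying liquid is plated, and neither richer agar nor longer incubation could recover it.

Plating only 1% of the suspension also limits sensitivity, since one colony represents about 100 colony-forming units released per fragment. A larger inoculum would help with sparse organisms, but would still miss those locked in mineral. Incomplete disruption is therefore the better first suspect, with moderate confidence, as the grinding residue has not been described.

The first change should be to crush the stone to a fine powder with a sterile mortar and pestle in a safety cabinet, then suspend it in the same 1 mL and plate immediately after mixing, leaving culture conditions unchanged. Because freezing can reduce viability, each spare from a negative stone should be split between the original and new methods, so that any gain can be attributed to crushing.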